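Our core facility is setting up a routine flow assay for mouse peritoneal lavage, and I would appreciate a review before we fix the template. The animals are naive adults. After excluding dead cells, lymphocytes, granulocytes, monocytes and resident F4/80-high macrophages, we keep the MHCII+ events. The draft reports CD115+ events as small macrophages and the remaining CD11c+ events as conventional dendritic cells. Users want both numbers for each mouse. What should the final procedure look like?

Your template needs one more branch. In resting mice, the CD115+ events that also express CD11c belong to two lineages: some derive from monocytes, while others appear to be Flt3L-dependent dendritic cells. The draft exaggerates small macrophages by exactly the number of dendritic cells it loses. Adding CD64 or CD206 would leave that unresolved.

Have users complete surface staining on ice, followed by fixation, permeabilization and an intracellular RELMα stain. Require a matched tube lacking only that antibody to position the gate.

Draw CD115 versus CD11c quadrants. Cells with CD115 alone remain macrophages whatever their RELMα level, and cells with CD11c alone remain dendritic cells. Within the double-positive quadrant, send RELMα+ events to macrophages and RELMα− events to dendritic cells, flagging Ly6C+ ones as likely monocyte-derived. Do this for each animal.

CD115− dendritic cells should show essentially no RELMα. When staining is indistinct, report limits with the whole quadrant allocated each way. Support for this rule is limited to small steady-state experiments, so users with treated mice should recheck CCR2 or Flt3L dependence.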